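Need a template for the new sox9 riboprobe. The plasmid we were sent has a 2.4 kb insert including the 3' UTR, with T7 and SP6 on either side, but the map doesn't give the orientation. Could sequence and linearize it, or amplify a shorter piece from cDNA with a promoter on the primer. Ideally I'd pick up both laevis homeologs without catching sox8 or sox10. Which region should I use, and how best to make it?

Amplify about 700 to 800 bp of coding sequence downstream of the HMG box, with a T7 promoter on the reverse primer. Use the plasmid as template, since gene-specific primers make its orientation irrelevant.

Coding sequence should detect both homeologs, whereas the 3' UTR diverges more. Align sox9.L and sox9.S with sox8 and sox10, and trim any long, closely matching stretches, particularly at the conserved C terminus.

Add a few extra bases upstream of the promoter, purify the single band, and sequence it. Transcribe 200 to 500 ng for two hours at 37°C, then hybridize at 60 to 65°C.

If the plasmid won't amplify, use neurula or tailbud cDNA. The linearized full insert is also usable once sequenced, but carries more risk of cross-reaction.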